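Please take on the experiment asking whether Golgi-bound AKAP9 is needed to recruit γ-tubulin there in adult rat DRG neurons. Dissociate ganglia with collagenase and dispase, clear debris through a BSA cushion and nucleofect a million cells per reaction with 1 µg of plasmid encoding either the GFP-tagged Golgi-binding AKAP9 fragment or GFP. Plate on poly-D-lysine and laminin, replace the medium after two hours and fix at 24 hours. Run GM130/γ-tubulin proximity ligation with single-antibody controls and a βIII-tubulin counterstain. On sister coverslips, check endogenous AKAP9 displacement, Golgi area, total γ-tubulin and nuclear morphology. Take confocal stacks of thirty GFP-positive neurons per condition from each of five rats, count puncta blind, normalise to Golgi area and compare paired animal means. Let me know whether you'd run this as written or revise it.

Adult sensory neurons are large, fragile and postmitotic, so delivery is the first thing to weigh. Nucleofection does not depend on division, and the BSA cushion and early medium change both favour survival. A million cells per reaction will require pooling many ganglia from each rat, but scoring thirty transfected neurons tolerates modest efficiency. Satellite glia will also be present, although βIII-tubulin staining and confocal stacks should separate their puncta from neuronal ones.

Timing could matter because a competing fragment must accumulate and displace protein already in place. Twenty-four hours might be short for a knockdown, but competition requires only exchange at the Golgi, without degradation of AKAP9. Your sister coverslips test displacement directly, so an ineffective fragment would not be mistaken for evidence that AKAP9 is dispensable.

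The neuronal Golgi is spread around the nucleus rather than gathered beside a centrosome, and the fragment could alter its shape. However, stacks capture that distribution, and measuring and normalising to Golgi area addresses a simple loss of surface. Total γ-tubulin and nuclear morphology cover reduced abundance and overt toxicity. Abundant cytosolic γ-tubulin may produce some chance ligation, but this should affect both groups similarly and would tend to shrink a difference. Single-antibody controls will reveal nonspecific puncta and autofluorescent granules. The fragment binds GM130 and could conceivably mask an epitope, but nothing here suggests overlap, and substantial masking should show in the Golgi staining if it uses the same antibody.

I would run this as written, and I am reasonably confident that none of these risks warrants a revision. Fewer puncta, together with confirmed displacement and preserved Golgi and γ-tubulin staining, would support a requirement for Golgi-bound AKAP9 in maintaining γ-tubulin there in cultured adult neurons. An unchanged count despite displacement would argue against a large requirement over this interval, while leaving some risk that a small or slowly exchanging pool had escaped detection.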